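When wild-type CD45.1 and CD45.2 C57BL/6J mouse spleen cells are transferred together in equal numbers into CD45.2 Rag1−/− hosts, CD45.1 CD8+ T cells outnumber their CD45.2 counterparts severalfold in the spleen by day 18. This happens in both sexes, while CD4+ T cells and B cells stay even.

Rag1−/− mice lack mature T and B cells, and CD45.1 and CD45.2 are surface markers usually treated as neutral donor labels. Competing CD45.2 mutant cells against CD45.1 wild-type cells and blaming any shift on the mutation can therefore suggest a CD8-specific defect that does not exist. Balanced CD4+ and B cells cannot control for this.

The cause is unknown. CD45.1 CD8+ cells may react mildly to the host's CD45.2 as foreign, or the donor strains may differ in other genes affecting expansion or survival.

Check your own stocks first. Inject 2–8 million wild-type spleen cells, mixed 1:1 from the two strains, intravenously into each of four or five sex-matched hosts. Measure CD8+ T, CD4+ T and B cells by flow cytometry in the input mixture and at your usual harvest. Skip other lineages, where the host's own CD45.2 cells distort the ratio. For each recipient and measured lineage, calculate L = log2[(CD45.2/CD45.1 at harvest)/(CD45.2/CD45.1 at input)]. Zero means no shift, and −1 means a twofold CD45.2 deficit.

If L stays near zero on repeat, comparing mutants against input is reasonable for those stocks and conditions.

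If it shifts, include a wild-type versus wild-type group in each experiment, ideally using the mutant's littermates and matching competitor cells, hosts, sex, dose and harvest day. The first correction to try is subtracting this group's mean L from the mutant group's, which assumes that the background and gene effects multiply. Avoid a fixed correction, because the bias varies from roughly twofold to an order of magnitude. To confirm a gene effect, try swapping the donor markers and see whether the corrected shift follows genotype. Ratios alone cannot distinguish division from survival, so count cells and measure division and death before claiming altered expansion.

Whether the bias extends to other mouse stocks, other hosts, purified cells, other tissues, other harvest times or infections isn't established, so run the wild-type check under those conditions too.

Comparison against input remains reasonable for CD4+ and B cells in this day 18 spleen assay. It is also fine to compare cells from CD45.2 littermates in separate matched CD45.2 hosts, although that can miss defects requiring competition. When CD8+ cells compete across the two markers, get a matched wild-type baseline before attributing a difference to your gene.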